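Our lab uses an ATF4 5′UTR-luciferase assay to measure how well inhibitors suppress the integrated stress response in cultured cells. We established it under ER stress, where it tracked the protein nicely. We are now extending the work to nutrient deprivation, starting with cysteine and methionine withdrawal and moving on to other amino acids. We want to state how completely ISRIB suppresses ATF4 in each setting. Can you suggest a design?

Give every new stress its own comparison with an ATF4 blot. Agreement under ER stress is not enough, because cysteine/methionine withdrawal produces a weaker reporter response that ISRIB can erase while removing only some of the induced protein. That observation rests on HEK293T cells at 200 nM, with the assays read at different times. Whether it extends to other amino acids is unknown.

For each stress, sample both assays at the same moment from unstressed cells (U), stressed cells (S), stressed cells with inhibitor (I), and cells with inhibitor alone. Carry tunicamycin with and without ISRIB along as your benchmark for full suppression.

Before normalizing, check how far S rises above U. A slight rise makes a return to baseline unconvincing, and a rise comparable to the noise makes any percentage unstable. Then tabulate (S − I)/(S − U) in separate columns for reporter and blot. Statements about ATF4 protein should come from the blot column.

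Where the columns disagree, measure ATF4 mRNA and protein decay, and use a luciferase without the upstream open reading frames to test whether synthesis is generally limited.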